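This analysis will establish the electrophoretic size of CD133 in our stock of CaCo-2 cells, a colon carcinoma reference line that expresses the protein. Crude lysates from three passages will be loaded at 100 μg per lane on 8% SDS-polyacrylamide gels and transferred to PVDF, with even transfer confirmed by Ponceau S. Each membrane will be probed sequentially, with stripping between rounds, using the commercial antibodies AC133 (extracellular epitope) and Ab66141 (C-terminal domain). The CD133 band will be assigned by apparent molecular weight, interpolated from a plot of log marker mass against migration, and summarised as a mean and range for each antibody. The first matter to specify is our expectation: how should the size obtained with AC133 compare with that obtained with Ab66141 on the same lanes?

Let's start with what each treatment does to the protein. SDS and any reducing agent unfold CD133 but leave its glycans attached, so the roughly 97 kDa polypeptide runs higher. AC133 recognition is sensitive to glycosylation and folding, while the C-terminal antibody may also see a smaller, immature form. That could add a minor band, but both should detect mature CD133 in CaCo-2.

Next we have stripping, which can remove protein, damage epitopes or leave some antibody behind. These effects change intensity, but cannot move a protein already bound to PVDF. Using AC133 first protects the more delicate epitope, and a secondary-only exposure reveals carryover. Any distortion from the heavy load or error in the markers is shared, because we read the same lanes.

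Could the band be an unrelated protein? It would have to bind two antibodies against different domains, or separate impostors would have to co-migrate and outshine the real protein in a line known to express it. Both are unlikely, although a knockdown would give formal proof.

We should expect the same apparent size with both antibodies, roughly 120 to 130 kDa, agreeing within the few kilodaltons of uncertainty in locating the centre of a broad glycoprotein band.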